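## What happens

Heated fluorine-18 labeling of N-Boc tyrosine-type esters gives partly racemized product, even when near-neutral tosylate replaces hydroxide as the fluoride eluent. With a Boc tert-butyl ester, expect to lose about 20 points of enantiomeric excess (ee) with hydroxide and half that with tosylate. A Boc methyl ester comes out nearly racemic with either, and tosylate makes its yield lower and less consistent.

An N-trityl tert-butyl ester gives essentially one enantiomer even with hydroxide, so it is the best bet. The comparison between precursors is not like-for-like, because ring substitution, precursor source and labeling procedure also differ and could contribute.

## Why it happens

The likely cause is base removing the alpha proton during labeling. Tosylate does not stay neutral: in water, it leaves a carbonate QMA cartridge near pH 9, and conditioning with bicarbonate raises that further. Electron-withdrawing Boc and a methyl ester probably favor proton removal, while trityl and tert-butyl groups probably hinder it.

## What to do

For a Boc tert-butyl ester, use tosylate:

1. Rinse a 46 mg carbonate QMA cartridge with 2 mL of water only. Skipping bicarbonate lowers aqueous eluate pH, though any benefit to ee is uncertain.
2. Trap the fluoride and wash with 0.5 mL of anhydrous methanol.
3. Elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
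4. Evaporate at 60 °C for 5 minutes under reduced pressure and argon.
5. Add 5 mg of precursor in 0.5 mL of anhydrous acetonitrile and heat at 85 °C for 5 minutes.

Anyone using a Boc or new precursor should measure ee = 100 × (S − R)/(S + R) for precursor and product by chiral HPLC, confirming that a racemic standard resolves. If the esters coelute, hydrolyze the labeled product in 6 M HCl at 120 °C for 10 minutes alongside a standard of known ee, neutralize, and use a teicoplanin column; the methyl ester precursor hydrolyzes to complex mixtures, so estimate its ee from a similarly made fluoroethyl analog.

Low starting ee means the precursor synthesis needs fixing. If a methyl ester loses its ee during labeling, an N-trityl analog is the first thing to try.

## How far it holds

Low ee occurs with Boc precursors of m-[18F]FET and [18F]FET-OMe labeled manually in acetonitrile at 85 °C. Hydroxide remains right for automated [18F]FET production from the commercial trityl precursor. Other Boc precursors can racemize too, so check before relying on either protecting group with other amino acids. Precursors without an enolizable stereocenter are unaffected.

By default, start from an N-trityl tert-butyl ester, and use tosylate on a water-rinsed cartridge when you must label a Boc tert-butyl ester.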